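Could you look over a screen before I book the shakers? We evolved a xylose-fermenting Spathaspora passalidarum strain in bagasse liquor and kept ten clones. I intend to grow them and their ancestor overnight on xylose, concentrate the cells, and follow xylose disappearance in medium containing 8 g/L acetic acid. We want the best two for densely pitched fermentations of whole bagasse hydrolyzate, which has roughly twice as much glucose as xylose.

A quick ranking from that screen could discard your most useful clone. In your hydrolyzate, cells will probably use glucose first and then have to turn on xylose metabolism in acid. An overnight on xylose does that job for them, concealing any evolved improvement in it.

Grow every clone and the ancestor in two media, identical except for 50 g/L glucose or xylose. Harvest at the same stage with sugar remaining, wash without sugar, and pitch promptly at an optical density of 40–50 into 60 g/L xylose. Include 0, 5, 10 and 15 g/L acetic acid, matching pH and aeration.

Compute uptake as xylose consumed per litre / (time × mean biomass per litre), over a shared interval from pitching until before any flask runs out. Compare clones with the ancestor within each preculture, and test the clone × preculture interaction before combining anything. Where the orders conflict, follow the glucose-grown one, then confirm in bagasse hydrolyzate.

Evidence for such reversals is slim and comes from Scheffersomyces stipitis. Your paired inocula will show whether this yeast behaves similarly.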